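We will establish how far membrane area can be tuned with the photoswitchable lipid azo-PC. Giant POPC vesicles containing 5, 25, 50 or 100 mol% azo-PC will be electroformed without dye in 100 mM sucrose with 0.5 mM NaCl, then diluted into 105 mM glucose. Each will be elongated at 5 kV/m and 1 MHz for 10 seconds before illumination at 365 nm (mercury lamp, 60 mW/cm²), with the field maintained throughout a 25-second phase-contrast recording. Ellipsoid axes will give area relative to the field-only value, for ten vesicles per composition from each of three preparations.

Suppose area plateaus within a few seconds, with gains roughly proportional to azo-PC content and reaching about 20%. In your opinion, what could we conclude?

You could conclude that azo-PC content sets the light-induced gain in membrane area, up to about 20% for pure azo-PC, reached within seconds at this intensity.

The design supports that reading. The field pulls out most of the area stored in fluctuations before illumination, so each vesicle provides its own baseline. The internal salt favours prolate shapes whose axes give area reliably, and volume should barely change in 25 seconds. There is no dye to sensitise oxidation, and lamp heating is far too slight, since bilayers expand by only roughly 0.3% per degree. Proportionality with composition, across three preparations, fits each azo-PC molecule occupying more area after trans-to-cis isomerisation.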